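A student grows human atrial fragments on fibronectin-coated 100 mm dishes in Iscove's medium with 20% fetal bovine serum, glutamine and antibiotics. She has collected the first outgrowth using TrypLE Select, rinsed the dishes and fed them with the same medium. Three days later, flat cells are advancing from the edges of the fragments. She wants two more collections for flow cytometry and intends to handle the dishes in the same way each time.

Question 1. When can an enzymatic harvest compromise the next one, and does that apply here?

Answer. The risk arises when explants remain on a fibronectin-coated surface in serum-free medium. TrypLE probably strips the coating, and a defined medium may provide nothing in its place. Cells then emerge but clump or return to the tissue. Although the evidence is limited, such cultures warrant 10 µg/mL fibronectin after each collection. This student's medium contains 20% serum, which supplies attachment proteins at every feed. The cause of the problem is absent, and her plan to rinse and refeed is appropriate.

Question 2. How should she carry out the remaining collections?

Answer. She should wait until the outgrowth is nearly confluent, usually about a week after the previous harvest. She then removes the medium and rinses with calcium- and magnesium-free saline. She adds 1× TrypLE Select and incubates at 37°C until the outgrowth lifts, for no more than roughly seven or eight minutes. Next she dilutes the enzyme, collects the suspension and counts the viable cells. Finally, she rinses the dish gently enough to leave the fragments attached, adds her usual serum-containing medium and returns it to the incubator. She has no reason to add a coating step.

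Question 3. How can she tell that the cultures are on course?

Answer. In the days after each collection, cells should spread on the plastic and move outward from the tissue. The flat, advancing cells she sees on day three show that the surface supports attachment. She should continue these routine inspections and record each harvest separately, since good attachment does not guarantee identical yields. She can book the cytometer for when the dishes approach confluence and divide the cells among her staining panels according to the actual counts.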